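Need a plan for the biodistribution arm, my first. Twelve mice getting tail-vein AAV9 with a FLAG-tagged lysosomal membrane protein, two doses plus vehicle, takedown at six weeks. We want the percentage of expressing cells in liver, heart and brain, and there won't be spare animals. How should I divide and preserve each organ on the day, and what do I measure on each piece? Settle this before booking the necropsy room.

Split every organ into a fixed piece for counting FLAG-positive cells and frozen pieces for vector DNA, RNA and protein. Perfuse with cold PBS only, since fixative would compromise the frozen samples. Collect blood first for serum, then flush with about 20 ml until the liver pales.

From the liver, fix 3 mm slices of the left and median lobes, and snap-freeze three 30 mg pieces from consistent positions. From the heart, fix a transverse mid-ventricular ring and freeze the remaining ventricle in three pieces. Halve the brain along the midline, fix one hemisphere, and freeze the other as cortex, hippocampus, striatum and cerebellum. Store frozen samples at -80°C, and bank spleen, muscle, spinal cord and dorsal root ganglia too.

Fix in 4% PFA at 4°C for about 24 hours, sink in 30% sucrose and freeze in OCT, keeping solutions and tools RNase-free. Cut liver and heart at 10 µm and brain sagittally at 30 µm. Stain for FLAG and DAPI, adding HNF4α for hepatocytes, wheat germ agglutinin for cardiomyocyte outlines, and NeuN and SOX9 for neurons and astrocytes. Use a rabbit anti-FLAG, because mouse M2 gives mouse-on-mouse background, and co-stain one set for LAMP1 to confirm localisation. Count at least 500 cells per organ or brain region across three sections, blind, with thresholds set on vehicle tissue. Report percentages per mouse.

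On the frozen pieces, measure vector genomes per diploid genome by ddPCR or qPCR, transcript by RT-qPCR after DNase treatment, and protein by western blot, without boiling, which can aggregate membrane proteins.

Test the staining on transfected cells beforehand, though a tagged membrane protein that is clear in culture may be too faint to count in tissue. A tag facing the lysosomal lumen can also be clipped off, and lipofuscin can mimic positive puncta, so keep spare 10 to 15 µm sections at -80°C for RNAscope as your fallback. Stain a few low-dose sections first. If positive cells don't separate clearly from background, count by RNAscope against a negative-control probe and report cells containing transgene mRNA.

Book a full day with two people, allowing 30 minutes per mouse. Prelabel the tubes and take vehicle animals first, changing instruments between groups to prevent vector DNA carryover.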